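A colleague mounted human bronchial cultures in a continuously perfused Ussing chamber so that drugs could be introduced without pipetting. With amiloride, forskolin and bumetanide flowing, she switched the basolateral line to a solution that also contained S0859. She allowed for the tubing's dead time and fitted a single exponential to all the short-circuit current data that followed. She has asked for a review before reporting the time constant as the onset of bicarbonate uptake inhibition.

She should measure the response to S0859 with CFTR blocked, then refit with that response kept out of the decay. Allowing for dead time handles delivery, but the drug itself causes a small, passing increase in current in these cultures. This increase survives CFTR inhibition and is sensitive to CaCCinh-A01, so calcium-activated chloride channels are the likely carriers. Bumetanide has already removed over half the CFTR current and S0859 takes only a little more, so even a slight rise can introduce a false delay and skew the fit.

First, she should perfuse matched inserts from each culture condition with amiloride, CFTRinh-172, forskolin and bumetanide, then switch to S0859 at her usual flow rate. She needs the size, length and final level of the response. If a switch to vehicle looks identical, her analysis can stand.

Otherwise, the simplest repair is to discard that interval and fit the remainder to I(t) = I∞ + A·exp(−t/τ), where A is the amplitude decaying toward the plateau I∞. Subtracting the baseline-corrected control is an approximate alternative, since CFTR block alters the chloride driving force. It is acceptable only when the control returns to baseline. Some preparations lose current to S0859 without CFTR, and subtraction would then remove true inhibition.

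If she repeats the recordings, she can titrate apical CaCCinh-A01 to the lowest dose and exposure that abolish the increase. She must verify both that it is gone and that cAMP-stimulated CFTR current is intact, or drop the blocker. Each run should stabilise before S0859 and close with CFTRinh-172 to define zero. With suppression confirmed, fitting can begin once bath exchange is complete.

Finally, τ should withstand a later start and agree between approaches. If the transient obscures most of the decline, only plateau inhibition is reportable. Her report should say that τ includes drug access, the corrections are unvalidated for kinetics, and the channel's identity is unconfirmed.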